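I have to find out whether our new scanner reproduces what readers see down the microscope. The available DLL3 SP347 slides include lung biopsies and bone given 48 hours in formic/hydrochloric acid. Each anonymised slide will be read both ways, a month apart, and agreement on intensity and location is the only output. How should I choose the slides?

Readers might remember their scores, but a month's gap should limit that.

Some of this material has been treated harshly enough to change its staining in either direction. Prolonged exposure to that acid can, inexplicably, give negative cells membranous SP347 staining while fading true cytoplasmic signal. That misleads whenever colour is taken as evidence of DLL3.

My question stops at the colour. A false membrane outline is on the glass for both readings, and the scanner ought to reproduce it like any other. I'll choose slides in the ordinary way, spanning blank to strong and both locations, include the bone, and calculate agreement across them all.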